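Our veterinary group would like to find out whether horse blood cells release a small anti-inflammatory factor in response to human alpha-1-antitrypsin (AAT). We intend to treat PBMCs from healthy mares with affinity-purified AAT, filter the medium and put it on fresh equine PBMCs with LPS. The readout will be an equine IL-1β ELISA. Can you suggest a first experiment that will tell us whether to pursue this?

Build it around native Zemaira. With human PBMCs, that product yields filtrate that cuts IL-1β release by around a quarter to a half. Affinity-purified AAT gives no detectable cut, nor do Prolastin, recombinant AAT or oxidized Zemaira. A negative result with your intended reagent would thus say little about horses. The effect is known in human cells and needs checking in yours.

1. Move Zemaira into PBS, avoiding oxidants.
2. Expose cells from several mares to 4 mg/ml for 30 minutes in serum-free RPMI. Run your purified material alongside if you hope to use it.
3. Remove intact AAT with a 3 kDa filter. Also make filtrates from PBS-treated cells and from each product without cells, the latter to reveal carryover.
4. Stimulate fresh cells in each filtrate with 1 µg/ml LPS for six hours. Include a human PBMC transfer with Zemaira as a positive control.

A thiol assay cannot replace this comparison. Zemaira's free Cys232 is the leading explanation, but an oxidation-sensitive conformation or accompanying protein remains possible.

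If the human control fails, troubleshoot the assay and lot. If equine release falls consistently below each mare's PBS control, beyond replicate scatter and without carryover, pursue the project with the product that worked.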